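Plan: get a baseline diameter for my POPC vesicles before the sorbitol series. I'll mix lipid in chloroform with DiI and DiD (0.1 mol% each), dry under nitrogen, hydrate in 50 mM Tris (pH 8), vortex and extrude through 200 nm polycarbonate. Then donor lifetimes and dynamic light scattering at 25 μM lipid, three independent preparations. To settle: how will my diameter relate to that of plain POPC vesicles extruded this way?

I'll start with what could change the vesicles themselves. Chloroform left after nitrogen drying can soften a bilayer, but little remains in a thin, well-dried film, and plain POPC would carry the same residue. Tris at pH 8 leaves POPC zwitterionic, and hydrolysis is negligible in fresh preparations. Vortexing makes multilamellar material that extrusion breaks down, while the polycarbonate retains a little lipid, mainly affecting yield. The same buffer sits inside and outside, so there is no osmotic stress yet.

The dyes are both cationic, so I wonder whether they could push lamellae apart or alter packing. Together they are only one molecule in 500. With an ionic strength of roughly 25 to 30 mM, I estimate a surface potential of only a millivolt or two. I'd expect to need something nearer a few mole percent to shift the extruded size appreciably, especially as POPC is fluid at room temperature and accommodates these dyes well.

DiD also absorbs at 633 nm, a common light scattering wavelength. At 25 μM lipid I have 25 nM DiD, giving a rough absorbance of 0.006 per centimeter, too little for meaningful attenuation or heating. Its fluorescence could add noticeable counts if the detector lacks a laser-line filter. However, that light is essentially uncorrelated on the relevant timescale, so it lowers the correlation intercept without changing the decay rate that gives the diameter. It would have to swamp the scattering to spoil the fit, which is unlikely with vesicles this large.

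I therefore expect the same diameter as plain POPC extruded identically, within preparation-to-preparation scatter. My rough estimate is a hydrodynamic diameter of 160 to 200 nm, depending on pressure and number of passes. The labeled vesicles are a sound baseline for the sorbitol series.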